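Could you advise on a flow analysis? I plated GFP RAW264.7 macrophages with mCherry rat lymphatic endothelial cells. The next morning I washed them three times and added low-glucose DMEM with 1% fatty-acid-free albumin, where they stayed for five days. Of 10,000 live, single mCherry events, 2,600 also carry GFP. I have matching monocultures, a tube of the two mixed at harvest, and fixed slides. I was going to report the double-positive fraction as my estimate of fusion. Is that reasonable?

Double-positive events arise when two cells fuse, when a macrophage engulfs a labeled neighbor, or when two cells cross the laser together. Culture conditions strongly affect the first route. In 10% serum these partners rarely fuse, so a well-fed culture understates their capacity and needs repeating with serum removed after attachment. Your cells were washed and spent all five days in DMEM with albumin alone. That suppression does not apply, and you can analyze the experiment as planned.

Set compensation and gates with the monocultures. Divide double-positive live singlets by all live singlets carrying mCherry, which gives 100 × 2,600 / 10,000 = 26%. Apply the same gates to the tube mixed at harvest and report that background alongside.

Check viability in the endothelial monoculture, since dying cells invite engulfment and can inflate the figure. On the slides, look for both colors throughout one cytoplasm containing multiple intact nuclei. If those checks hold, report 26% double-positive cells as an estimate of fusion capacity under culture stress, without extrapolating to tissue.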